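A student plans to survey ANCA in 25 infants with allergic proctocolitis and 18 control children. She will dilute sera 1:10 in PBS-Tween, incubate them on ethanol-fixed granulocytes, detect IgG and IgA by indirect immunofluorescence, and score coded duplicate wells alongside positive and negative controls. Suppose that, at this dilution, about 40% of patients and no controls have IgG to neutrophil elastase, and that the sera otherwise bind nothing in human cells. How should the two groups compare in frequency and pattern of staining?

Ethanol fixation permeabilises granule membranes without anchoring their contents. Strongly cationic proteins, including elastase and myeloperoxidase, then migrate to the negatively charged nucleus and collect around it. Antibodies to elastase therefore give a perinuclear (p-ANCA) pattern, even though the antigen sits in cytoplasmic granules in the living cell.

Antinuclear antibodies can look similar on this substrate, but they would have to be present to confuse the reading. These sera bind nothing in human cells except elastase, so any perinuclear staining here is true ANCA.

About 40% of the patients, or roughly 10 of the 25, should show perinuclear IgG staining, compared with none of the 18 controls. The other 15 or so patients should be negative, and neither group should show a classic cytoplasmic (c-ANCA) pattern. With anti-elastase IgG as the only reactivity, the IgA wells should be negative in both groups. A split of 10 in 25 against 0 in 18 would be a clear difference, with p roughly 0.002 by Fisher's exact test.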